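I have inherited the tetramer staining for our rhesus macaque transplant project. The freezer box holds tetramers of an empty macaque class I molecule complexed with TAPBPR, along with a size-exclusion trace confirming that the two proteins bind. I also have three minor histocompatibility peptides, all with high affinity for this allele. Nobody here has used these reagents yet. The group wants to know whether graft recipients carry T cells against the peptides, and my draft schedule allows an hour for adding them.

I cannot justify that hour from affinity alone. Mouse H-2Dd loads so slowly that TAPBPR is still bound at that point, survives exhaustive washing and raises the concentration for half-maximal staining about 2.5-fold. My allele might be faster, but I don't know that.

I'll therefore give each preparation ten moles of peptide per mole of MHC monomer overnight at 4 °C. After biotin blocking and washing, I'll look for complete loss of the 45–50 kDa TAPBPR band on SDS-PAGE against a peptide-free sample. I'll shorten loading only if a time course shows that band vanishing sooner.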